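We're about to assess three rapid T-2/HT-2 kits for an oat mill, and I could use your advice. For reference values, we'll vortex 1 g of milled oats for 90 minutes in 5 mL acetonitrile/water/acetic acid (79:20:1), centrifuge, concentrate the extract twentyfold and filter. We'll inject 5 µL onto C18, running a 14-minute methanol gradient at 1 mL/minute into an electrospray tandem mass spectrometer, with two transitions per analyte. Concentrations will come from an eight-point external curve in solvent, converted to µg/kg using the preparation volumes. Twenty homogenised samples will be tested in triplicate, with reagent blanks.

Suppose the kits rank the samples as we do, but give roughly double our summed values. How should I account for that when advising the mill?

Matching ranks show that the methods track the same contamination, but they don't tell you which has the right scale. Your reference calculation assumes complete recovery and the same response from a toxin in oat extract as in clean solvent, so I'd ask whether those assumptions could be wrong by a factor of two.

Here they easily could. One gram in 5 mL, concentrated twentyfold, is equivalent to 4 g of oats per mL, so each injection carries the extractables from about 20 mg of a fatty cereal with no cleanup. That is roughly forty times the load from the same extract diluted 1:1. Co-eluting material at that level could well halve the electrospray response. The solvent should extract these toxins well, but losses during concentration and filtration would also push your values down. Two transitions support identity, triplicates measure precision and reagent blanks detect contamination, so none would reveal this bias.

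The kits could also read high, through cross-reaction with toxin glucosides or their own matrix effects. However, three kits showing the same factor gives you further reason to examine the reference they share.

Spike portions of low-toxin oats before extraction, and spike final extracts just before injection, subtracting the native toxin in each case. Comparing the post-extraction spikes with solvent standards measures suppression, while comparing the two sets of spikes measures preparation losses. An overall apparent recovery near 50% would explain the gap. Then reanalyse with carbon-13-labelled T-2 and HT-2 internal standards, or matrix-matched calibration with recovery correction, and verify the method on an oat reference material.

Tell the mill that the kits rank samples consistently, but that their accuracy can't yet be judged because your reference may be reading low. They should neither reject the kits nor halve the readings, since halving could release oats that exceed the limit.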